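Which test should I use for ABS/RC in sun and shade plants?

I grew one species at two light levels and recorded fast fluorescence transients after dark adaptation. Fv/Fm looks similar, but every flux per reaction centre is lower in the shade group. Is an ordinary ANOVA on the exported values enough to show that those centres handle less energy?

ANOVA is fine, but those values assume unconnected photosystems. Greater connectivity in shade would flatten the early rise and could explain your whole pattern.

From each transient, read F50, F100, F300 (times in µs), FJ (2 ms) and Fm (maximum). Find VJ = (FJ−F50)/(Fm−F50), W = (F100−F50)/(FJ−F50) and WE = 1−[(FJ−F300)/(FJ−F50)]^(1/5). Its curvature is then C = (WE−W)/[VJ×W×(1−WE)].

Multiply that transient's F50-based fluxes by 1 + C, and analyse these model estimates beside the originals. Differences may vanish or change sign, in which case report that they hinge on how connectivity is treated.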